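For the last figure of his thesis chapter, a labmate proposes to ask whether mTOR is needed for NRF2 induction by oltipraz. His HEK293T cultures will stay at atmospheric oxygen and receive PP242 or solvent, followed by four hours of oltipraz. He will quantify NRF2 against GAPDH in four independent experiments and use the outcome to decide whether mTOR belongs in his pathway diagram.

The detail that stands out is that PP242 is his only means of inhibiting mTOR. In this line at normal oxygen, it prevents drug-induced NRF2 accumulation, but cells given Torin1 or rapamycin, or deprived of serum and amino acids, still respond. Four repeats could give a very reproducible block without justifying the diagram. Laboratories disagree on this pattern, so he should look for it in his own cultures.

He needs five parallel arms: solvent, his usual PP242 concentration, Torin1 starting at 250 nM, rapamycin at 20–100 nM, and deprivation. Each should be split into wells with and without oltipraz for four hours, at unchanged oxygen. Torin1 carries the most weight, as it binds the active site like PP242. Rapamycin and deprivation can leave considerable activity.

In each repeat, he should subtract GAPDH-normalized NRF2 without oltipraz from that with it, then compare every arm with solvent. The same lysates should be probed for phospho-S6K1 and phospho-4E-BP1, which report on mTORC1, and phospho-AKT Ser473, which reports on mTORC2.

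Next he should run dose series of both active-site drugs, until Torin1 suppresses all three markers at least as strongly as PP242. The Torin1 series should extend severalfold past the point where bands disappear.

Is this sure to settle the matter? No. It shows whether the block is peculiar to PP242, but marker loss does not prove causation, and blank lanes can hide some activity. An action outside mTOR is the likelier explanation for a discrepancy, yet more thorough suppression of 4E-BP1 phosphorylation remains possible. Nor will the comparison identify another target.

It is still enough to guide the chapter. A block by PP242 alone should be reported as probably off-target. No block by either drug, despite nearly complete marker loss, means no detectable requirement in these conditions. If both block as the markers decline, he should test genetic loss of mTOR signaling and draw the arrow only if that agrees.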